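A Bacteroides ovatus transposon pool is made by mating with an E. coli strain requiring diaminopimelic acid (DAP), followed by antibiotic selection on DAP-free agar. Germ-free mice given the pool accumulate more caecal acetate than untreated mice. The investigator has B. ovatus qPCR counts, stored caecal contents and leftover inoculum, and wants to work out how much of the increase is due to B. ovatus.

Scraping collects mutants plus any surviving donors, which usually share their antibiotic resistance. Both may colonise, so:

Acetate change = recipient effect + donor effect + interaction.

Recipient qPCR cannot show that the last two terms vanish. Since the frequency of carryover is unknown, donor must be measured.

Plate N inoculum cells aerobically with DAP, excluding B. ovatus, and plate without DAP to reveal escapees or contaminants. At culturable donor fraction f, the probability of no colonies is approximately exp(−fN). Setting this to 0.05 gives a 95% upper bound of about 3/N.

Rarer donors could still multiply in an empty gut, so shotgun-sequence the caecal contents regardless, with germ-free, blank and donor-spiked controls. Verify hits by donor markers and culture.

Read counts r scale with cell number times genome length G. Therefore, for each species:

Load = T × (r/G) / Σ(r/G),

where T is total cells per gram by flow cytometry and the sum covers all bacteria.

Detecting only B. ovatus supports attribution, within the detection limit. If donor appears, loads cannot separate the three terms, so report mixed exposure and remeasure acetate using donor-free B. ovatus.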